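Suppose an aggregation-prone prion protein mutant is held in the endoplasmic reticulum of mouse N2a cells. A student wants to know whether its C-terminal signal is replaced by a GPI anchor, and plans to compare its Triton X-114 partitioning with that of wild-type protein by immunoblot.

Some such mutants stay partly aqueous in N2a lysates despite carrying anchors.

Would an aqueous band prove failed processing? No, because partitioning alone cannot establish anchorage.

What should the student do? Denature in 3 M guanidine hydrochloride, dilute, separate, and discard the aqueous phase. Redilute the detergent phase, incubate with and without phosphatidylinositol-specific phospholipase C (PIPLC), and separate again. Enzyme-dependent loss from detergent shows anchoring.

Can the first separation be skipped? No. Digestion fails in the mixture simply diluted to about 0.5 M guanidine, so the student should separate before adding enzyme.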